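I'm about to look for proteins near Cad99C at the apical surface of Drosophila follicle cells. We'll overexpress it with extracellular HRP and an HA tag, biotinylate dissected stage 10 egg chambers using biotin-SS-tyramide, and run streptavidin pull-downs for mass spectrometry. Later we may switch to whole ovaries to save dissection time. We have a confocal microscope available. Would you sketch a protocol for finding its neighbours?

Most people would start with 500 µM substrate for one minute, see blank controls, and proceed to the beads. In follicle cells, that gives weak labelling around an apical bait and much stronger labelling of the basement membrane. Your list could then feature matrix proteins micrometres from Cad99C. The most important change is to use fiftyfold less substrate.

1. Dissect the chambers and reserve a no-substrate sample. Prepare a no-enzyme sample in parallel.
2. Incubate for 30 minutes in **10 µM biotin-SS-tyramide**. Add hydrogen peroxide to 1 mM and quench one minute later. Don't compromise at 50 µM, which remains excessive for an apical bait.
3. If you prefer to retain 500 µM, quench at **15 seconds**. This also gives predominantly apical label. Have the quencher ready before starting.
4. Fix a few chambers and stain for HA and biotin. Image from the apical surface right through the basement membrane, with nothing saturated. A single apical plane could miss the brightest signal entirely.
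5. Sort out any staining in the controls, then ask whether most biotin coincides with HA. Slight overlap does not qualify. If the matrix still dominates, lower the dose or time again, or look for HRP near the basal surface.
6. Repeat the titration when you move to whole ovaries. Start around 40 µM, which is workable for apical baits there, although it has not been shown to be better than 500 µM.

You needn't identify the source of the basal signal first. Excess radicals may travel beyond saturated local targets, or traces of enzyme near the matrix may label it directly. Neither account is proven, and milder conditions help under both.

The correction is established by microscopy, while its consequences for yield and proteomic specificity are still uncertain, so check recovery on a small batch. Then collect your replicates under the condition that puts most biotin at Cad99C.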